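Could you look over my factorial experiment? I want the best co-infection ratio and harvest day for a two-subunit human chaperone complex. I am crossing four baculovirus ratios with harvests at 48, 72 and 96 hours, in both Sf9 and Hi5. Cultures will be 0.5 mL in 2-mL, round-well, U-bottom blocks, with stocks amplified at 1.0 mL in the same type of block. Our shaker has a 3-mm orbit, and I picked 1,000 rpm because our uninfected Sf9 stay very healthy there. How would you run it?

Raise the speed to 1,200 rpm before you make the stocks, and leave it there through the last harvest. Acceleration goes with speed squared, so 1,000 rpm delivers only about 70% as much. That can be enough for your healthy Sf9 while Hi5 and swollen, infected Sf9 drop out of suspension. Your design could then mistake settling for a host or harvest effect, and uneven amplification could distort your ratios.

Start with a pilot at 1,000, 1,200 and 1,400 rpm, since the recommendation reflects one group's optimization and has no established upper limit. Use Hi5 and visibly enlarged, infected Sf9 at your working volumes. The moment shaking stops, inspect the bottoms and sample near the surface. Resuspend and sample again. A higher second count means cells had sunk. Keep a speed that leaves no deposit, maintains viability and does not wet the seal.

Then run the factorial under breathable seals at 27 °C and roughly 70% humidity. Stop at 96 hours to limit evaporation, and confirm your preferred combination in a flask.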